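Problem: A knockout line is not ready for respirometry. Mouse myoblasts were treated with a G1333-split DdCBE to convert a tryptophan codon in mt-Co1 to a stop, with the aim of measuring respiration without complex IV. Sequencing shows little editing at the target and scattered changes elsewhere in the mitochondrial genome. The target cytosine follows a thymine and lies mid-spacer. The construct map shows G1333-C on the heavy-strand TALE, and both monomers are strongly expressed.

Swap the deaminase halves before redesigning the TALEs, because their orientation influences which strand is edited. This cytosine is on the heavy strand. G1333-C belongs on the TALE recognizing the opposite, light strand, and G1333-N on the heavy-strand TALE. Confirm the gain by sequencing both arrangements after a week, since its size depends on the site.

Stray mutations could also affect respiration. Bring them toward untreated levels by lowering expression with a 3′ hammerhead ribozyme, T2A linkage of the monomers, or both. Recheck target editing before measuring oxygen consumption.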